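Benchmarking is meant to show how closely lung cells made from stem cells resemble those taken from donors. Growing both with the support cells that donor cells need seems fair, but that company makes the stem-cell-derived ones lose their identity markers. The resemblance is understated.

Cell fusion assays have a similar trap. A shortened receptor can be helped to work by a peptide that replaces its missing end, but a schedule suited to the intact receptor shows little rescue, probably because the shortened one assembles slowly. In each case, identical treatment is kinder to one contestant.

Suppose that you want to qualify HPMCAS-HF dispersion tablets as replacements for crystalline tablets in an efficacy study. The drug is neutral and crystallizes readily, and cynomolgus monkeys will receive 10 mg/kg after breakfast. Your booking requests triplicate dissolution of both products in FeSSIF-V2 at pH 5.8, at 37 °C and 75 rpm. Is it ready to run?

Your booking also puts differently made products under one customary condition, which can misrepresent their order in use. The tablets correspond to the two cell types, and pH to the culture conditions. However, you cannot give each tablet its preferred conditions, because the animal sets them, reportedly at pH 5–6 after feeding. HPMCAS-HF barely dissolves at the lower end, where drug probably has time to crystallize in the wet polymer. You could approve a replacement that underdoses the study.

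We would expand the booking, since strong release at 5.8 can conceal a steep fall at 5.0–5.5. Request pH 5.0, 5.5, 5.8 and 6.0 with composition otherwise unchanged, and run for five hours. Load at least twice the crystalline solubility measured in each medium, and save the solids for diffraction. Failure to exceed that solubility in the acidic media, with crystals in the residue, warns of reduced and greatly delayed exposure.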